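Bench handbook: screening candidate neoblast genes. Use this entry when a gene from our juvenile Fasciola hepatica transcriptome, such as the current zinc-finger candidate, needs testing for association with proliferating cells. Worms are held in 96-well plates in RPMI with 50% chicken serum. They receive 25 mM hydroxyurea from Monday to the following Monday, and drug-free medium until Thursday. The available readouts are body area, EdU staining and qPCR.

1. Renew the drug daily, because it degrades in solution.
2. Harvest treated and untreated worms on the second Monday and on Thursday, since controls change with age.
3. Pulse separate worms from each group with EdU for their last 24 hours. This measures current proliferation. Body area cannot, because growth resumes after this treatment while labelled nuclei stay scarce.
4. Divide candidate, nanos, argonaute and EdU values by their age-matched controls. The markers show how large a transcript decrease to expect.
5. **Advance candidates that fall with the markers and stay low while the markers and EdU stay low.** Demanding a Thursday rebound would discard true neoblast genes. A lone rebound more likely reflects growth or relief from stress.
6. Require rebound only where labelling demonstrably returns. To find such conditions, pilot lower doses, shorter exposures and longer washouts.
7. Confirm hits by serum withdrawal, which avoids drug effects, and by in situ co-localisation, which identifies the cells.

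Evidence for failed recovery is limited, and the transcript response is predicted from cell counts, so never skip step 3.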